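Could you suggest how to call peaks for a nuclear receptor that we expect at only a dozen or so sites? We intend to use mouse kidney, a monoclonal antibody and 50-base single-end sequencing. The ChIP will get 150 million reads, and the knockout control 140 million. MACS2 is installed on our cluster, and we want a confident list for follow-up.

A deep library with very few sites brings to mind a known difficulty. When software has to reconcile datasets of very different sizes, its correction may not mimic equal sampling. With a ChIP ten or more times deeper than its control, MACS2 can report about half the peaks found in random subsets near the control's depth, for reasons unknown. That situation calls for subset calls, checked by relaxed calls and irreproducible discovery rate analysis.

It requires a large gap in depth, however, and your libraries are within about 7% of each other. Your whole ChIP is already near the control's depth, so discarding reads would only risk weak sites.

Give MACS2 both complete libraries, with the knockout as control, default scaling and q = 0.05. Then confirm the sites as usual, by a biological replicate or ChIP-qPCR against the knockout.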